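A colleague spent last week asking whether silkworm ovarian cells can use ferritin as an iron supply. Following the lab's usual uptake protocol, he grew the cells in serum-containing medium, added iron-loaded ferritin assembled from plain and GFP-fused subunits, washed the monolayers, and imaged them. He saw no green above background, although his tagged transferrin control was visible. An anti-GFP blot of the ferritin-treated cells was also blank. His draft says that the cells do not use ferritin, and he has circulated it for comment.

The draft's conclusion goes beyond the data. Label per iron atom equals tags per carrier divided by iron atoms per carrier. Tagged transferrin gives a value near one, while a cage with a few tags and several thousand atoms gives about 0.001. Ferritin could deliver just as much iron and remain invisible. Surface GFP might also block binding. Neither explanation is established, but the blot depends on the same tag, and antibody amplification could help only with weak signal.

He should ask whether untagged ferritin relieves iron starvation, as follows.

1. Prepare starved cells that still traffic normally. This matters most, since well-fed cells have nothing to recover from. Pretreat with an iron chelator, wash it away, and confirm that tagged transferrin still enters.
2. Establish a readout, such as the activity of the iron-dependent enzyme aconitase. Verify that it drops with starvation and recovers with a known iron source. Add a validated iron-responsive transcript to help resolve partial recovery.
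3. Remove serum and check for transferrin secreted by the cells. If it is present, knock it down and verify the depletion.
4. Give separate wells loaded ferritin, iron-free ferritin, heat-denatured loaded ferritin, ferric ammonium citrate, or buffer. Match the iron dose wherever iron is present.
5. Sample at 24 and 48 hours initially, letting the controls and cell health determine the final duration.
6. Repeat with trafficking-impaired cells, which should resist rescue if delivery requires vesicles. Judge these by recovery too, because cells can trap a carrier while remaining starved.

Ferritin is implicated if the intact, loaded protein restores the markers without transferrin and does better than all four controls. Even that would be indirect evidence, which would prove neither endocytosis nor use by well-fed cells. For now, the draft should say that ferritin-GFP was not detected and that iron delivery remains untested.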